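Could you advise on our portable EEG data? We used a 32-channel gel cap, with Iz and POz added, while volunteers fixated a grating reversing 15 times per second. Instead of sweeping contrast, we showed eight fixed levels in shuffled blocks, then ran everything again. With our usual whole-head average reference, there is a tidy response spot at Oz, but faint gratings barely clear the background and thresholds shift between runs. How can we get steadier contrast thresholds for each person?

Change the reference first. Repair bad channels, subtract the mean of Oz, O1, O2, POz and Iz from every channel, and analyze the best single electrode. The whole-head average leaves shared posterior activity largely intact, whereas this cluster acts as a Laplacian and cancels it. Your compact response will shrink, but the noise can shrink more, steadying the thresholds. Including Oz merely rescales its difference from its neighbors. Judge the result by z = (15 Hz amplitude − mean of nearby bins) / their standard deviation, and compare agreement between runs under both references.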